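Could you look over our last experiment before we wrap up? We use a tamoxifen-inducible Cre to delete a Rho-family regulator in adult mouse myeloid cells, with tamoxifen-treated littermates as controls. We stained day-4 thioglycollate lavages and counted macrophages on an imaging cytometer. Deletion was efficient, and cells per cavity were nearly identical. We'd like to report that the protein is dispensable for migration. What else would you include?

I would add two experiments before making that claim. However accurately your instrument counts, it cannot distinguish normal traffic from slow arrival paired with slow departure. Evidence for that offset is limited, but a normal total can coexist with a real motility defect.

1. Verify that your lipopolysaccharide (LPS) lot clearly lowers macrophage recovery in controls.
2. Randomize deleted and control mice, four days into thioglycollate peritonitis, to intraperitoneal PBS or 1.25 µg LPS in 250 µL. Harvest at four hours and count live macrophages, leaving out eosinophils.
3. Analyze log counts with a two-way model. Back-transform the deletion-by-LPS interaction to get relative retention, where a value above 1 points to defective exit.
4. Even if everything looks normal, load 100,000 LPS-naive cells onto 5 µm transwells for 18 hours, over medium alone or 10 ng/mL MCP-1. Compare underside counts within each condition.

Claim a defect if the retention interval excludes 1 and the transwells concur. Reserve "dispensable under these conditions" for both assays meeting equivalence margins agreed in advance. If they conflict, examine cell death and cytokine responses to LPS.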